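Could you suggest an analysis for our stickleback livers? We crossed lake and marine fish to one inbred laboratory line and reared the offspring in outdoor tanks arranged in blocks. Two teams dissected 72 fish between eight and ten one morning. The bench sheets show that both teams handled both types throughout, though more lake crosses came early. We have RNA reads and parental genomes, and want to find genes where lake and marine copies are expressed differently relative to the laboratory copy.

Most people would first compare the groups' mean allelic ratios, trusting the laboratory allele to absorb the morning's changes. However, if one allele responds more strongly to temperature or time of day, the ratio drifts, and your early lake fish turn that drift into an apparent population difference. In field plants, about 90 minutes can shift more genes' ratios than ancestry does. That scale may not carry over to fish, so estimate it from your records.

1. Plot ancestry against dissection order for each team. Your groups should overlap, which makes adjustment possible. If they prove to be consecutive, describe the contrast as confounded and collect again before claiming divergence.

2. Identify SNPs in the parental genomes and phase them against the laboratory line. Discard reads whose mapping changes when you swap their alleles.

3. In each fish, retain SNPs showing both alleles, ten or more reads and an absolute log2 ratio under two. This sacrifices some real extremes. Count each assignable read only once per gene.

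4. Fit log2(wild count/laboratory count) = ancestry + block + team + a cubic in order within team, with precision weights. Include other design covariates, allow for shared tanks and families, and reduce the curve if the data are sparse.

5. Present the numbers of genes associated with order and with ancestry together, then refit without order to see which effects move. For a straight-line trend, unadjusted bias = slope × difference in mean dissection time. It can point either way.

6. Confirm that each fish's log ratios are roughly symmetric about zero, that variation exceeds counting noise, and that siblings match best at shared haplotypes. Confounded data can pass all three checks.

Next time, pair lake and marine tanks within randomised blocks and alternate between them, recording order, time, team and position. For now, surviving effects support cis-regulatory divergence in liver under your rearing conditions, without establishing adaptation.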